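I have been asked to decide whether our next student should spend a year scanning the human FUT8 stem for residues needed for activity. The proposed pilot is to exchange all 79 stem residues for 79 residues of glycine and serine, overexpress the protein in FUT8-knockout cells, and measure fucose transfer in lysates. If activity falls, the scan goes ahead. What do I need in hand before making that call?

I should add a 44-residue glycine-serine linker to the pilot and base the decision on whichever replacement works best. The 79-residue version roughly halves FUT8 activity per amount of enzyme, whereas the 44-residue version keeps it in full, although neither retains the stem sequence. As proposed, the pilot would send a student looking for residues that activity does not require. A minimal linker would mislead us even more, since it leaves almost no activity.

Here is what I will request.

1. We build both replacements with the same anchor, tag and vector, so that only length differs between them.
2. We transfect the knockout cells on three independent occasions, each time including wild type as the benchmark and empty vector as background.
3. We assay lysates within the linear range. I will not substitute cellular glycosylation, where the long linker's deficit barely shows.
4. We quantify FUT8 in those same lysates, clipped forms included, and divide background-corrected activity by that total. This matters because the shorter construct is less abundant, so its raw rate would undersell it.
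5. We compare each value with wild type. If neither comes close in our hands, we try other lengths, another spacer or partial deletions before calling any sequence essential.

I don't need to know why the long chain does harm. It might misplace the catalytic domain relative to the membrane, but that is untested and does not affect this choice.

The stem does have other jobs. With the 44-residue linker, FUT8 is degraded faster, associates less well with wild-type enzyme and partly stays in the endoplasmic reticulum. So if any replacement reproducibly matches wild-type activity, I will turn down the activity scan and point the student toward stability and trafficking.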